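The drug CX-5461 is meant to shut down ribosome production in cancer cells, which raises the stress protein p53. In cells deprived of glutamine, the usual dose can appear to do nothing, although a tenfold higher one can restore the response. Nobody knows why. What carries beyond pharmacology is that a dose selected under favourable conditions can make a reduced response look like an abolished one.

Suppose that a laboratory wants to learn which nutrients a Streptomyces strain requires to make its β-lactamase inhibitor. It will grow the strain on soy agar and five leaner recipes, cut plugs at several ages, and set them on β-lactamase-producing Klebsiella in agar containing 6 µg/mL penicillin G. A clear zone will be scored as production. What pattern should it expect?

It may well see a tidy split between recipes that work and recipes that do not, and the split may be false. The lean cultures correspond to the deprived cells, and the penicillin level, suited to strong clavulanic acid producers, to the usual drug dose. A nutrient that merely improves the yield could be declared essential.

The resemblance is one of pattern only. Here the dose to raise belongs to the detecting plate, and the deprived culture is left alone. With little penicillin to destroy, partly inhibited enzyme probably still saves the bacteria, whereas with more it falls behind.

Weak activity missed at 6 µg/mL can therefore show at 60, and a handsome zone from a strong producer cannot expose the gap. The laboratory should test every recipe at 0, 6 and 60 µg/mL, treating 60 as a starting point and confirming that the lawn still grows evenly. Zones without penicillin indicate an antibiotic. Zones only at 60 suggest reduced production, and only recipes blank on all three plates should be reported as "not detected".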